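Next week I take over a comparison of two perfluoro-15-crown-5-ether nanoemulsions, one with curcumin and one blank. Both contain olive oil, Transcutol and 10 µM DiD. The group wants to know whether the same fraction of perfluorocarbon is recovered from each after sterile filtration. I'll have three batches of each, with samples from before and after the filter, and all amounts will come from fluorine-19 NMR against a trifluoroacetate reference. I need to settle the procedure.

Seeing curcumin and DiD together makes me pause, because such an emulsion can fluoresce less than its blank, though that has hardly been replicated. It would matter if I were converting light into droplet quantity. Here every amount comes from fluorine nuclei, and the dye's brightness enters no calculation. Ordinary quantitative NMR will answer the question.

1. I'll mix each sample gently until it is uniform, since dense perfluorocarbon droplets can settle. I'll record the total volume before and after filtration.

2. I'll put equal aliquots into NMR tubes with the same known amount of sodium trifluoroacetate and enough deuterium oxide for the lock.

3. I'll center the excitation between the two resonances and confirm that both are evenly excited. The delay between scans will be at least five times the longer T1, and I'll use the same settings throughout.

4. After correcting phase and baseline, I'll integrate the crown ether and reference peaks.

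5. The crown ether has 20 equivalent fluorines and the reference has three. Moles of crown ether therefore equal moles of reference × (crown ether integral / reference integral) × 3/20. Dividing by the aliquot volume gives the concentration.

6. For each batch, recovery is concentration times volume after filtration, divided by concentration times volume before it.

7. I'll compare the three curcumin recoveries with the three blank recoveries and report the difference with its uncertainty, treating each batch as one replicate.

Changing the dye or preparing extra emulsions to compare their fluorescence would improve none of these numbers. I'll keep the formulations as they are and book the spectrometer.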